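A bacteria-free circle surrounds an agar well holding a little hydrophobic antibacterial peptide, yet bacteria can grow right up to a well holding far more. The reason is unknown. A simple solubility limit would make the circle level off, and would not erase it.

Simulations offer a better understood shortfall. Aromatic molecules, supplied in bulk to explore a protein's cavities, can huddle together and leave the cavities underexplored. Both examples show sticky substances doing less at high loading than their quantity suggests.

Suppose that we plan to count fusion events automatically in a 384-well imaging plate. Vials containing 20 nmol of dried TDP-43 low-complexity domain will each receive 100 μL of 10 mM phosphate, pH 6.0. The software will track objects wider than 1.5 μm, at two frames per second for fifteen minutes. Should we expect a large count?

This recipe commits a self-associating substance to one heavy dose, 200 μM. Each plate well is thus comparable to the overloaded agar well or simulation, with fusion as the activity at risk, although no common mechanism is implied. An empty count could be blamed on too little protein.

Expect few events or none. Concentrated samples of this domain stall as tiny, nonfusing droplets, which are already below the tracking limit at 100 μM. At 200 μM they can also look only faintly turbid, despite being far above saturation. These values come from one construct, so confirm them as follows.

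1. Use 500 μL per vial to give 40 μM, in the narrow fusion window.
2. Include 20 and 80 μM wells, matched for final pH and age.
3. Select by diameter and the proportion of contacts that merge, disregarding cloudiness.
4. Dilute any 200 μM sample twofold with the same buffer. Expect larger droplets and greater turbidity within minutes, then dilute further to look for fusion.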